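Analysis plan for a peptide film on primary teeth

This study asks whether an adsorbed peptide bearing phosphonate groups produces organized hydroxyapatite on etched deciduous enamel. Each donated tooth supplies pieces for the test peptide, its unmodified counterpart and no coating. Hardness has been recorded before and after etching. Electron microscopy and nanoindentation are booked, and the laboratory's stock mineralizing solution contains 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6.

The primary comparison will use specimens incubated for six days in artificial saliva of documented composition. The stock solution will serve only as a secondary arm, because its high supersaturation can leave disordered mineral on any surface and conceal a working film. Spontaneous precipitation is the likely but unproven cause.

Each medium will first be monitored without enamel for 24 hours at 37 °C. If the saliva develops sediment or increasing extinction at 405 nm, we will decrease its calcium, phosphate or pH and repeat the check. A pilot must show little deposition on both controls.

Media will be exchanged daily, with interim sampling on day three. Success requires aligned crystals continuous with enamel in cross-section and greater hardness recovery than both controls, compared within teeth. Recovery is defined as (treated − etched)/(sound − etched). Diffraction alone will not count.

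Disorder across all groups will trigger a review of the medium before any verdict on the peptide. Thin ordered growth restricted to the test coating will trigger an extended incubation.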